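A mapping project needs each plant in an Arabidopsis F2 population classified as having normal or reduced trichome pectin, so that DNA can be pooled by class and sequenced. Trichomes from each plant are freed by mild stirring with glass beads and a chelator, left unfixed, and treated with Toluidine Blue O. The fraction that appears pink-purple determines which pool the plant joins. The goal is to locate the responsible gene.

The observed fraction is roughly the pectin-positive fraction multiplied by the share of those cells that dye has penetrated. Pools reflect pectin only when that share approaches one. Vortexing achieves this in about 5 minutes, probably by wounding cells, but stirred trichomes need something nearer an hour. Sorting early could put normal plants in the reduced pool, or map fragility instead. So stain every sample for 60 minutes at 0.01% (w/v) and count all cells. Because this timing is approximate, first verify in both parents that staining longer adds no further positives.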